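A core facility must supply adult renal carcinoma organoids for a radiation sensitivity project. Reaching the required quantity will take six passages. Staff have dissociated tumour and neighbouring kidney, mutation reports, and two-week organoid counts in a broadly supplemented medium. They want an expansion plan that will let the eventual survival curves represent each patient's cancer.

Suppose a digest contains T tumour cells and N normal cells, multiplying by factors t and n per passage. After k passages, normal cells per tumour cell equal (N/T) × (n/t)^k. A hypothetical twofold normal advantage becomes 64-fold over six passages. The medium must therefore lower n/t, which maximising total counts does not ensure.

Removing a supplement scales tumour growth by a and normal growth by b, changing n/t by b/a. A useful omission thus has a near one and b below it. Approximate both by plating the tissues separately at equal density, withdrawing each supplement singly, and dividing two-week counts by the corresponding fully supplemented counts.

Mutations cannot supply these values. VHL loss suggests EGF independence, yet removing EGF usually makes a small. Removing R-spondin1 or A83-01 generally preserves a and reduces b. Hence, expand with EGF and without those two.

This derivation assumes that separate cultures predict mixtures, which remains unproven. Test the omissions together across passages, and confirm parental histology, mutations and copy number before irradiating.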